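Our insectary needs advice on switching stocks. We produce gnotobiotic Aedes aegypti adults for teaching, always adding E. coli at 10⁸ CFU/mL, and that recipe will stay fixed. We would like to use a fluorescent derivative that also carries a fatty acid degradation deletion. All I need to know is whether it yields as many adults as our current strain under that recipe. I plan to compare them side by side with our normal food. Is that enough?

Yes, run it as planned. Heavy inocula mislead when you want to infer whether a pathway contributes to development, because nutrients in the added cells can probably compensate for its loss. That question calls for a low-dose test. You only need a strain that performs at your fixed dose, so any such compensation is part of the performance you want to measure. Compare both strains at 10⁸ CFU/mL across independent batches, with equal food and uninoculated controls. Switch if the confidence interval excludes a loss of adults that would matter to you.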